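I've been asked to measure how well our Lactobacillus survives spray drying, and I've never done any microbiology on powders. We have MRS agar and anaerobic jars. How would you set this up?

Compare CFU per gram of dry solids before and after drying, ideally across three runs.

- Plate the feed just before drying, and measure the solids content of both feed and powder.
- Add 1 g of powder to 9 mL of room-temperature peptone saline, stand for 30 minutes and vortex thoroughly. This is your first tenfold dilution. Keep rehydration consistent because it affects recovery.
- Dilute to 10^-8 and spread 100 µL of each dilution on duplicate MRS plates.
- Incubate anaerobically at 37°C for 72 hours, since injured cells grow slowly, and count plates with 30 to 300 colonies.

Percent survival is 100 times the powder count divided by the feed count, both per dry gram. Seal and refrigerate the powder promptly, and let it warm before opening to avoid condensation.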